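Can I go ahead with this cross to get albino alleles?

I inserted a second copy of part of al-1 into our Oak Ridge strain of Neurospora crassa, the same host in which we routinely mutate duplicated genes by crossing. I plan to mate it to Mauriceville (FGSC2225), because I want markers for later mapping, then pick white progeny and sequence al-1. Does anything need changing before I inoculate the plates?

Your cross is fine as planned. Mauriceville is largely deficient in repeat-induced point mutation (RIP), which matters when its nucleus carries the duplication, or when its genome is averaged into a typical mutation rate. Your duplication sits in an Oak Ridge host that already performs RIP. The process acts there before the parental nuclei fuse, and it remains active with Mauriceville as the mate. Set up the plates, germinate the ascospores, and pick the white progeny. Then sequence the native al-1 copy as usual, looking for C-to-T or G-to-A changes.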